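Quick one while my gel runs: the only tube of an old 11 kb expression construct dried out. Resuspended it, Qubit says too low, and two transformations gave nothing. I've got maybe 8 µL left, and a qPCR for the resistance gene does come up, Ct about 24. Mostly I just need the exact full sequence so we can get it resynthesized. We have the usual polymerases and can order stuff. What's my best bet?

Your best bet is rolling circle amplification with phi29 polymerase, followed by nanopore sequencing. Ct 24 suggests very roughly a picogram or less per reaction, which is poor for transforming 11 kb but usually amplifiable if some circles survive.

Order a kit such as TempliPhi or phi29-XT and run two separate 1 µL reactions plus a water control, freezing the rest. Follow the kit's denaturation step and longest recommended incubation, typically overnight at 30 °C for standard phi29. Water can also yield DNA, so check by restriction digest for bands totalling 11 kb. Tell the sequencing provider it is RCA product, since it may need debranching or linearizing. Compare the two assemblies, and confirm homopolymers and disagreements by Sanger before ordering.

Another route, needing no map, is PrimeSTAR GXL long PCR with inward-facing primers spanning about 130 bp of the resistance gene. Your qPCR pair may do. Besides the short product, this can amplify the whole circle, with internal copies of both primer sites. Gel purify and sequence the 11 kb band, trim the primers and merge the duplicated ends. If it is weak, lengthen the extension or use outward-facing primers, including a short PCR across the primer sites afterwards.

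If these fail, the DNA is probably broken. Amplify overlapping 2 to 3 kb pieces with Q5, using primers from the likely backbone and insert, then bridge gaps with primers from those reads.

Before spending any sample, check that your qPCR blank is negative or much later, since reagents can carry ampicillin resistance DNA. Keep the original tube too, as a warm 10 µL Tris rinse may recover more.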